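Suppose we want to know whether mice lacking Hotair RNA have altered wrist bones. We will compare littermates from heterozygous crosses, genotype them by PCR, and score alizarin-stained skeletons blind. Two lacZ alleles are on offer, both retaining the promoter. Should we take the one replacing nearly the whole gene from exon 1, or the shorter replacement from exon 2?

Differences in strain background are the usual concern, but comparing littermates takes care of those. More interesting is that each allele is built both to remove a gene and to report on it. A thorough deletion may take away sequences that the reporter needs, even with the promoter spared. This is the plausible, untested explanation for why the near-complete Hotair replacement fails to report expression while the exon 2 allele reports faithfully.

A silent reporter can mislead, however, only if some measurement depends on it. Here PCR identifies the mutants and alizarin shows the bones, so the answer is the same whether or not lacZ works. What matters is removing the RNA, and the shorter replacement leaves a portion that might still function.

Take the near-complete replacement, which is the surer null. Cross the heterozygotes and score the wrists as planned, with no reporter pilot.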